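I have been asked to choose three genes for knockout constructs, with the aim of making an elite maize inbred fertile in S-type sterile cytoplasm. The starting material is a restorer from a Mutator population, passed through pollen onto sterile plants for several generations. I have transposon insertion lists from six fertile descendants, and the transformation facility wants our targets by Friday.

My constructs are wasted if the shortlist omits the gene, and intersecting all six lists could do that. Mutations at many loci restore this pollen, and every cross selects new ones, so a fertile descendant may carry a different restorer. At a guessed 5% per plant, I would lose the gene about a quarter of the time. I will keep insertions found in five of six, alongside perfect matches. Before dropping a target, I will confirm the noncarrier by PCR and test allelism. If its restorer is nonallelic, the target stays.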